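Shuffling a synthetic yeast chromosome with Cre recombinase is meant to yield rearranged strains that tolerate stress. Yet most selected colonies can be unrearranged. Recombination kills or slows many cells, probably enriching those that avoid it.

Hamster cells lacking certain surface sugars serve as negative controls for binding. Sugar-making cells of unknown origin can overrun them within weeks. In both cases, growth appears to replace the intended cells with others.

**Exercise**

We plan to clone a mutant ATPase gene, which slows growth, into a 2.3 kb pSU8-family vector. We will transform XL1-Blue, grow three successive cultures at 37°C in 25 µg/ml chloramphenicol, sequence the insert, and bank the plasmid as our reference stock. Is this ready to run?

**Solution**

Burdened cells will multiply repeatedly before inspection, so any variant that copes better can take over. The intended transformants correspond to the rearranged yeast or sugarless cells. Their competitors carry the host's mobile element IS10 just upstream of the resistance gene, cat, where it probably boosts expression. Unlike the other escapers, these retain the engineered feature, so insert sequencing would approve an altered stock.

Revise the plan, because even 25 µg/ml can select this 1.3 kb backbone enlargement. Use about 10 µg/ml in plates and broth from transformation onwards, confirming that it suppresses untransformed cells. Minimise passages. Before banking, separate insert from backbone with enzymes that don't cut IS10. If a 3.6 kb backbone appears, confirm by sequencing across the cat promoter, and restart from an unaffected clone at the low dose.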